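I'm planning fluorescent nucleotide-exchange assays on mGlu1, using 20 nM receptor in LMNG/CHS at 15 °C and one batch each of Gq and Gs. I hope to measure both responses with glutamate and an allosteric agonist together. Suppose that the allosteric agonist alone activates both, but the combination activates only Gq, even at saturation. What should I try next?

Most people would suspect dead Gs, but the same batch would be responding to the single ligand.

I would look instead at the receptor's isolation from its normal setting. Proteins often rely on their surroundings to stay in a productive arrangement, so real partners can fail to engage in a minimal mixture. Trimers of the synaptic scaffold gephyrin, for instance, form a stable complex with collybistin when given brain lipids, but not in plain buffer.

Your receptor lacks a bilayer, so you might wrongly decide that the ligand pair excludes Gs.

Detergent can remove one coupling under one ligand condition while the others survive. It does so with truncated mGlu5, although mGlu1 needs its own test. Move the same preparation into 12% bicelles of DMPC:CHAPSO at 2.8:1, and assay both G proteins with neither ligand, each alone and both. Recovery of Gs would implicate the environment. If it stays absent, confirm that in cells before calling it ligand-directed selectivity.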